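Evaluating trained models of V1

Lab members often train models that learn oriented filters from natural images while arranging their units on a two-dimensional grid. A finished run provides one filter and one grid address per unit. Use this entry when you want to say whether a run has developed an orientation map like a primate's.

1. Fit Gabors and discard poor fits, since their positions and angles are unreliable.
2. Draw each unit at its fitted image location, using cyclic orientation colors. This step matters most, because separate grid domains can overlap in the image. Rely on the grid only when smooth global retinotopy has been verified.
3. Leave the drawing unsmoothed, because smoothing manufactures domains.
4. Make four, five and six equal orientation classes, so that no single division decides the result.
5. Sort each class's M centers into B equal bins, with B about M. Measure unevenness as D = Σ p log(pB), where p is each nonempty bin's fraction.
6. Establish chance with 10,000 uniform M-point sets in that region. A middling or low D argues against primate-like domains, however attractive the grid.
7. Permute orientations among the centers, because uneven placement alone inflates D.
8. Try artificial domains with your unit count, field size and realistic scatter, since an insensitive test proves little.
9. Measure pinwheels and spacing only if clustering remains. Good coverage is no substitute, because scrambled maps have it too.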